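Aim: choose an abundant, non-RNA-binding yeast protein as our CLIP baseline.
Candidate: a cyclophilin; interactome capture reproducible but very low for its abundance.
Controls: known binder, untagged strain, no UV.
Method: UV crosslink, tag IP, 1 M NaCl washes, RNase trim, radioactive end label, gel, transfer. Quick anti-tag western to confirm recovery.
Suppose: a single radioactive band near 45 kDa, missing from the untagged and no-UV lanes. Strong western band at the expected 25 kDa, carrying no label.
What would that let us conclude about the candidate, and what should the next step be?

The label goes onto RNA, so I need to work out what that RNA is attached to by the time it reaches the membrane. UV usually crosslinks only a small fraction of even a good binder. The strong western band at 25 kDa is therefore the uncrosslinked bulk, and its lack of label says little. Any cyclophilin that did capture RNA would run higher, possibly in amounts too small for a quick western to detect.

Next comes the IP. The empty untagged lane argues against bead background, and the empty no-UV lane argues against direct phosphorylation of a protein during labelling. Neither identifies the carrier. A partner protein crosslinked to RNA and riding on the cyclophilin would depend on both the tag and UV. Washing in 1 M NaCl makes that less likely, but hydrophobic contacts can survive salt.

Then the RNase determines how much extra mass remains. A 20 kDa shift corresponds to very roughly 60 nucleotides. Thorough trimming should leave the candidate only a few kilodaltons above its usual position, while incomplete trimming usually gives a smear. A discrete band at 45 kDa makes me lean towards another protein of around 40 kDa, although a protected fragment or small structured RNA on the cyclophilin could look the same. The weak but reproducible interactome capture fits either slight direct binding or carryover with a partner.

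So this result would establish neither that the candidate binds RNA nor that it is a clean baseline. The distinction matters because a partner's RNA could enter the baseline library and cause real sites to be subtracted.

I would repeat the IP once with a split sample, comparing the present conditions with exhaustive RNase and with heating in SDS followed by dilution and recapture. If the label survives denaturation and collapses towards 25 kDa with RNase, the cyclophilin itself contacts RNA, and I would choose another protein. If denaturation removes the label while the cyclophilin is recovered, I would keep it, using denaturing purification throughout. If the band resists both treatments, I would change candidates.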